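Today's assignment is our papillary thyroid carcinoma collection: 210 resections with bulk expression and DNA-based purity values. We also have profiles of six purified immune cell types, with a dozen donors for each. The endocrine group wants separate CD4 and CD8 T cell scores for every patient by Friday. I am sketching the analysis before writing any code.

Each bulk profile sums RNA from immune, stromal and malignant cells, so a gene that is modest in purified leukocytes can be enormous in a resection. Trimming each reference's top 1% will leave it in. When I minimize Σ_g (Y_g − Σ_c f_c X_gc)², with linear tumor expression Y, references X and abundances f ≥ 0, a tenfold residual weighs a hundredfold. Whichever T cell profile better fits that gene takes signal from the other.

After selecting markers that fall with purity, batch-correcting and fitting, I therefore need this loop:

1. Compute Pearson r between CD4 and CD8 across patients.
2. At -0.3 or below, list the highest remaining signature gene in each tumor.
3. Drop that entire list from every tumor and the reference.
4. Refit, and repeat until r is above -0.3.

Friday's report gets the refitted scores, dropped genes, and starting and final correlations. My stopping rule chooses that last number, and accuracy gains are unproven, so I want stained sections for comparison. If the loop fails or consumes the distinguishing markers, I will report total T cells.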